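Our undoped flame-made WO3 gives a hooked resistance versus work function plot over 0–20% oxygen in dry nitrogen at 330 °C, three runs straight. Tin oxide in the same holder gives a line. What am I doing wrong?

Probably nothing. Three matching runs and a straight line from tin oxide point to the WO3 itself. A line is expected when oxygen only changes band bending, which you cannot assume for undoped flame-made WO3 (normally the γ phase), even in dry gas. My best bet, though the mechanism is unproven, is oxygen adsorbing as molecules rather than ions, changing surface dipoles and hence work function without a matching resistance change.

WO3 also loses lattice oxygen in dry nitrogen, changing donor density and possibly electron affinity, so suspect that too if the hook sits at the low oxygen end. Next is incomplete equilibration, since reoxidation can take hours and identical timing reproduces the same lag. Last is residual moisture differing between your gas supplies.

To check, settle overnight in 20% oxygen at 330 °C, then step down and back up at constant flow, adding points around the bend and holding one for several hours. A hook that retraces and survives the hold is steady state behaviour. A loop that shrinks with waiting needs longer steps. If the outlet dew point follows the mixing ratio, add a dryer after the mixer.

Calibrate with oxygen only if both signals rise reversibly with it and log R is linear in work function. Otherwise report the series unfitted, since the slope would depend on which points you pick. Instead, step your analyte in dry air at constant oxygen, which can still give a line, and fit ln(R/R_air) = Δφ/(mkT). Simple depletion predicts m near 1, about 120 meV per decade of resistance. That slope is your better guide to transduction, though a proportional dipole contribution can hide in it.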